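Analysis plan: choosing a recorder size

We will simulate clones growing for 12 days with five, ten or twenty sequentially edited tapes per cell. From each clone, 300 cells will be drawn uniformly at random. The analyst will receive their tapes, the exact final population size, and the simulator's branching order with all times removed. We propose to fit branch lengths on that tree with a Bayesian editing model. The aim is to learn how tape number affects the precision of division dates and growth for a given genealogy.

We will date the supplied trees as proposed. Holding a topology fixed becomes a concern when it was obtained by clustering the tapes. Incorrectly placed cells can then imply nearly unedited ancestors, which may drag divisions early and exaggerate growth. Here the branching order comes directly from the simulator. No cell is misplaced, so searching over topologies would add computing time without correcting anything.

Each fit will fix the origin at 12 days and estimate node times, per-tape editing rates and insertion probabilities under a birth-death-sampling model. The sampling fraction will be set to 300 divided by the final population, because the draw is uniform and the total is exact.

For each tape number, we will summarize the error in node dates and in net growth, defined as birth rate minus death rate. We will also report interval widths and how often the intervals contain the generating values. Conclusions will be stated as applying to a known genealogy, which is the question this study asks.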